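A few rinses in sugar-free medium leave yeast much less affected by azide, which otherwise sharply slows movement inside the cells. The dose is unchanged, and why rinsing protects them is unknown.

Similarly, fluorescence from frozen and thawed cereal leaves predicts hardiness better when they are picked in late winter than just after cold hardening, possibly because natural frosts condition their membranes. In both cases, earlier experience shapes the response to a fixed procedure.

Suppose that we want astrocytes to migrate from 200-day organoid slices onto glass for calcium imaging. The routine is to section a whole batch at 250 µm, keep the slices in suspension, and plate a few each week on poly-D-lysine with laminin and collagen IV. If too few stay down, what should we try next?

Plating is standardised, but time in storage is not, and tissue carries the effects of storage with it. Suspension stands where the rinses and frosts stood, although here it is known to be a handicap: slices floated for days can fail to attach, perhaps because their surfaces heal. Screening coatings first could waste the batch.

1. Keep the coating, and store organoids whole.
2. Section only what you will plate that day.
3. Allow 1–3 hours of recovery, then plate and add medium gently.
4. Accept necrotic cores. They usually fall out, and the remaining rings should hold at the two-day medium change and release cells within about four days.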